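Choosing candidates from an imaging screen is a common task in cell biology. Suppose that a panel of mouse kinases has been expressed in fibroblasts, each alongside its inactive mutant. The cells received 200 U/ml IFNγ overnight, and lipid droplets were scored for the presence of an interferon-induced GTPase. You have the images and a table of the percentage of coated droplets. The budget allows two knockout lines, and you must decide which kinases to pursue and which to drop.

The table can nominate a kinase, but it cannot eliminate one. Strong induction may supply more GTPase than a kinase can handle, and a droplet stripped of most of its coat still counts as coated. Even a control value well below 100% may be a plateau.

Before dropping candidates, treat control cells with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml IFNγ for 24 hours and measure abundance and loading. Retest each kinase, its mutant and empty vector where loading is still rising, including the lowest reliably detectable dose. Retain 200 U/ml for comparison, and check that GTPase expression matches.

Outline droplets with a lipid dye and measure background-subtracted GTPase intensity on 20–40 per condition per experiment, at fixed, unsaturated exposure. Calculate 1 − (mean active intensity / mean control intensity) at each dose, with confidence intervals across experiments.

Spend the knockouts on kinases whose reduction requires catalytic activity, and drop those that leave intensity unchanged across the responsive range. Evidence for such masking is narrow, so let your own curve set the doses.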